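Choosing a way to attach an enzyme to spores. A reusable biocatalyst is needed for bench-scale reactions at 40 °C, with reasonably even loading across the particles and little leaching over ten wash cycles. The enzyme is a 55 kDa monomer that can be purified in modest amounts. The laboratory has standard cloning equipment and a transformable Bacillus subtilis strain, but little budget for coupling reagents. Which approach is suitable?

Genetic fusion to a coat protein, integrated in single copy, is the best fit. It needs no purified enzyme or coupling reagents, leaches less than adsorption, and should load more evenly than plasmid expression. A plasmid can give more protein per loaded spore, but may leave some with little or none even when nearly all keep the resistance marker.

Build CotG and CotY fusions in parallel, since the best anchor varies with the enzyme. Use each anchor's own promoter, attach the enzyme to its C-terminus through a flexible linker of 10 to 15 residues, and integrate at amyE, leaving the native coat gene intact. Sporulate in Difco sporulation medium for 48 to 72 hours at 37 °C, then wash repeatedly in cold water and once in 1 M NaCl to remove loosely bound protein. Skip heat treatment, which could inactivate the enzyme.

Before cloning, confirm that the free enzyme survives at 40 °C for the total intended reaction time, because display may not stabilize it. Then run ten cycles with the spores, recovering them at about 10,000 × g for five minutes and using parental spores as the blank. Assay the pellet and washes and track OD600, so that leaching, inactivation and lost spores can be distinguished. Immunostaining a small epitope tag will show how even the loading is.

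The alternatives are better in particular cases:

- SpyCatcher on the coat and SpyTag on the purified enzyme give covalent attachment without reagents. This is the best fallback if the enzyme folds poorly in the sporulating cell.
- Adsorption, typically for an hour in citrate buffer at about pH 4, suits a quick trial with an acid-tolerant enzyme, but is prone to leaching.
- Adsorption followed by about 0.1% glutaraldehyde for 30 to 60 minutes is cheap and reduces leaching without cloning, though it can cost activity.

If the reaction contains amino acids or sugars, use a germination-deficient host, such as a cwlJ sleB double mutant or one lacking the germinant receptors. Germination at 40 °C can otherwise ruin the catalyst within a few cycles.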